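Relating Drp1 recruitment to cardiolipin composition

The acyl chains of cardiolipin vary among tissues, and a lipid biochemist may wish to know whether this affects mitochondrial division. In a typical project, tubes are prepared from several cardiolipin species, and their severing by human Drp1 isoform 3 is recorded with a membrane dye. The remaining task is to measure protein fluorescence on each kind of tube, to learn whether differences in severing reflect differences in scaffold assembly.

Such a comparison requires a probe that still responds to cardiolipin. Severing by a mixture of labeled and unlabeled Drp1 cannot establish this, since the unlabeled fraction may be wholly responsible. A dim tube could then carry plenty of active protein. The probe must be qualified in isolation on a reference membrane.

First, select candidates and assess their solubility and aggregation. Small labels are not necessarily safer. Alexa 488 maleimide, applied in tenfold excess for one hour at room temperature, leaves almost no lipid-stimulated GTPase activity. BODIPY-FL iodoacetamide can leave stimulation intact but elevates basal activity, perhaps through slow aggregation, and severing with it is unproven. Monomeric EGFP at either terminus can more than halve activity. Gentler or site-specific conjugates are acceptable if they pass the next two tests.

Second, assay the pure probe and wild type side by side. Each reaction contains 1 µM protein, 1 mM GTP, 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂ at 37 °C, with or without 100 µM lipid as 100 nm liposomes of 25:75 cardiolipin:DOPC. Monitor phosphate with malachite green. Stimulation equals the rate with liposomes divided by the rate without. Exclude probes scoring near one, and also compare absolute rates.

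Third, expose tubes to the pure probe for ten minutes, wash, and verify that it remains bound.

Fourth, image a qualified probe on 25 mol% cardiolipin tubes at 25 °C, in the same buffer with 1 mM GTP. A serviceable, though unoptimized, mixture is 0.5 µM C-terminal fusion with 0.5 µM unlabeled Drp1.

Fifth, use the membrane dye to compare the fraction severed with that for unlabeled protein at equal radii. Decrease the proportion of probe if severing is reduced, after excluding a poor template. Without adaptors, fission requires about 20 mol% cardiolipin, weakens at radii above 200 nm and ceases above 250 nm.

Findings vary across laboratories, which disagree about the preferable terminus. Confirm the choice locally, and repeat the severing comparison for each cardiolipin species.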